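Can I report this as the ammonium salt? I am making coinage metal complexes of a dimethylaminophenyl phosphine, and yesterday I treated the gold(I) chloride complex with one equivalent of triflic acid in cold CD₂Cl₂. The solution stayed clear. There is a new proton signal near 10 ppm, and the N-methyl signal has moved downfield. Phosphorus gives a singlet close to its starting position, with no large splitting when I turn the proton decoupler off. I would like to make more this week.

Yes, that is the natural reading, and you can keep the same acid.

The time to doubt this preparation is when the phosphine is bound to silver chloride. Silver exchanges ligands readily, so triflic acid can leave you with solid AgCl and a protonated phosphine. Cold HCl is then the better choice, apparently because the extra chloride keeps silver in a soluble, phosphine-bound form.

Your metal is gold, which holds phosphorus much more firmly, and strong acids with weakly coordinating anions are a normal choice for it. Your singlet is also what an intact complex should give, because gold produces no resolved coupling to phosphorus in these solution spectra. A proton on phosphorus would have split the signal by several hundred hertz when you switched off the decoupler.

Integrate the N–H against the methyl groups, add a ¹H–¹⁵N HSQC if you want direct proof of the protonation site, and make your next batch as before. Just avoid claiming a hydrogen bond to gold from the downfield shift alone.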